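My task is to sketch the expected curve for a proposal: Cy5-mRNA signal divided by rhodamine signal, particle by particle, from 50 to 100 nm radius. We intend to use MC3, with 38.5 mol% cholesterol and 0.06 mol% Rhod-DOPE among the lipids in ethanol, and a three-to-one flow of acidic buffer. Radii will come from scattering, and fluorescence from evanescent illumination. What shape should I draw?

Before reaching for geometry, I notice that I'd be assigning a probe its location from the name of its parent molecule. A conjugate has a different size and charge, and may keep quite different company. Microbiologists run into this when a reporter enzyme hinders a bacterial protein's delivery into host cells, perhaps by covering a signal, although plenty of the fusion is made.

If I put Rhod-DOPE in the shell because it is a phospholipid, I get volume over area, a line that doubles across my range. If the label sends it inward, that line is too steep, and perfectly normal large particles would seem short of RNA.

General reasoning can't choose between these, but the behaviour in MC3 particles is known. Premixed Rhod-DOPE grows roughly as radius cubed, as the cargo does. Probably both, being anionic, are enclosed by the cationic lipid at low pH, though the interior location is only inferred. I'll draw a nearly horizontal line, with a doubling line beside it for a labelled PEG-lipid control, which does measure area. In the methods I'll specify correcting for evanescent decay, treating empty particles separately, and fitting log intensity against log radius, expecting about 3 for cargo and Rhod-DOPE and 2 for the PEG label.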